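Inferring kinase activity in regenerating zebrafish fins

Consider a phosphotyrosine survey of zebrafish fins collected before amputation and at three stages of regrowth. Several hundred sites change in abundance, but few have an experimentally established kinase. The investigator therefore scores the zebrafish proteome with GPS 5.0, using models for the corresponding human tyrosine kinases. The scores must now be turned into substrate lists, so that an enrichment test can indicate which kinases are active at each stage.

The strictest threshold may make these lists harder to distinguish. On human sites, GPS 5.0 tyrosine kinase lists grow more alike as the false-positive rate tightens from 15% to 4%, even across distant families. One unproven explanation is that many models score the same well-studied sites highest. The direction in zebrafish must be measured.

Restrict the unfiltered scores to known phosphotyrosines and build lists at 15%, 9% and 4%. For every kinase pair, calculate the Jaccard index, J, by dividing the number of shared sites by the number in either list. At each threshold, count kinases having any partner with J of about 0.5 or more, and note whether the partners are relatives.

Where database coverage permits, group sites by how many databases list them. If more widely listed sites receive more kinases at 4%, suspect study bias.

Adopt the threshold with the least overlap and adequate site coverage, taking 15% as the provisional choice. Interpret kinases that remain strongly overlapping as a group. Distinct lists can still be inaccurate, so candidates need experimental confirmation.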